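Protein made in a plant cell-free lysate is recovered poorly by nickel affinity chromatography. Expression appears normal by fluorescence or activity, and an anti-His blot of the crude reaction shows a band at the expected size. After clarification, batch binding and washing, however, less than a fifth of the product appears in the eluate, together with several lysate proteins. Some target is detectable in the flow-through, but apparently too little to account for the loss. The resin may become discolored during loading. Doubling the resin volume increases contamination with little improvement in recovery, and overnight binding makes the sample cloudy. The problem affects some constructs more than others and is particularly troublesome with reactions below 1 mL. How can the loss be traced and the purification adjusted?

The missing protein is probably pelleting during clarification or aggregating on the resin. Blot equivalent fractions of crude reaction, pellet, supernatant, flow-through, washes, eluate and SDS-boiled beads.

- If it is in the pellet, try 0.5 to 1% dodecyl maltoside before clarification for microsomal constructs, or cooler expression for aggregates.
- If it stays on the beads, bind for only 30 to 60 minutes at 4 °C with 300 mM NaCl and 10% glycerol, then elute with 300 to 500 mM imidazole.
- If it escapes binding, desalt or dilute fivefold into pH 8 buffer. Discoloration suggests interference from DTT or phenolics.

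Use low-binding tubes, just 10 to 20 µL of DTT-tolerant resin per mL of reaction, and 20 mM imidazole washes. If recovery stays poor, switch to Twin-Strep.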